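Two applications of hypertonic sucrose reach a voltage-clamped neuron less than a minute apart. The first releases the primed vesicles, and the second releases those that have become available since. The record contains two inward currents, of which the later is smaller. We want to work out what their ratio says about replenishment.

A conductance G, driven by voltage V through uncompensated access resistance R, passes I = G(V − IR), so I = GV/(1 + GR).

Suppose refilling restores G completely, but sucrose raises R by ΔR. Dividing the peaks gives I₂/I₁ = 1/(1 + I₁ΔR/V). At 2 nA and 70 mV, an extra 8 MΩ yields 0.81 despite full recovery. Charge usually suffers less.

Limited evidence suggests R can roughly double. Therefore, measure access just before each application, dividing a 5 mV step by its peak capacitive current. Use uncorrected ratios only as relative comparisons between groups with similar I₁ΔR.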